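To measure how much viral diversity is lost in a mosquito, researchers first sequence the bloodmeal it feeds on. Some meals show surplus G-to-U changes, probably because blood oxidises the RNA. Counted as variants, these inflate the baseline and exaggerate the later loss. Tabulating each substitution type separately exposes the surplus.

The general point is that an infrequent error, given thousands of sites to act on, can make up much of a list of rarities. If it favours one class of site, a filter that is adequate elsewhere lets it through.

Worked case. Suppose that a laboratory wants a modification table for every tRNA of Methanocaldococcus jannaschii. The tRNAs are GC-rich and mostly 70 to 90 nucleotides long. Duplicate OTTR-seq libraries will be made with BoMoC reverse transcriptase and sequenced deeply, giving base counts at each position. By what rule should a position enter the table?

The many unmodified positions correspond to the unchanged viral sites, and background misincorporation to the spurious variants. Here too the errors are uneven, although no shared chemistry is implied. Empirically, G and C have higher backgrounds than A and U, and they make up most of these molecules. A uniform 5% rule would report modified G and C where there is probably none. Even a base-specific test admits many such sites, because deep coverage makes the noisier ones significant.

The rate cutoff itself must therefore vary with the base. Using mature reads, divide non-reference counts by coverage. Test each site against the 75th percentile of rates for its reference base, and apply Benjamini–Hochberg adjustment. Among sites with adjusted p < 0.05, enter G or C above 10%, and A or U above 5%, as high-confidence. Put the rest in a moderate-confidence tier, which will hold both noise and weakly detected modifications.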